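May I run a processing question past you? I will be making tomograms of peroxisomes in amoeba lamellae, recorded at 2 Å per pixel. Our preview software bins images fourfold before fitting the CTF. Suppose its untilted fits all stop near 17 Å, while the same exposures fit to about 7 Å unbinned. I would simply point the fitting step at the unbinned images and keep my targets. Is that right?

Yes. Thickness is the thing to measure when a lamella image fits poorly at full sampling, because thicker areas fit less far and added dose barely helps. Your exposures themselves reach 7 Å, so nothing about the specimen is stopping them at 17 Å.

Fourfold binning makes 8 Å pixels, which cannot represent detail finer than 16 Å. That accounts for the preview values. Give the fitting program the unbinned, motion-corrected images, set its pixel size to 2 Å, and carry on with your chosen targets and exposure.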